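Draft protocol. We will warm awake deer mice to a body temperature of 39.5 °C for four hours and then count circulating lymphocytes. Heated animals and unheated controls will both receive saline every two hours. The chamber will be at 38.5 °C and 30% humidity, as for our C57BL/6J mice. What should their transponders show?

Comments. Dehydration is the obvious worry, but the saline addresses it. More doubtful is the borrowed calibration, because these build in the traits of whatever they were made on. One dose correction for growth medium can likewise suit one antifungal peptide and overdose its relative, probably partly through differing salt tolerance.

We are assuming that deer mice settle one degree above the air. If they run hotter, we would attribute heat stress to fever.

Their plateau cannot be predicted. Even C58/J laboratory mice, though cooler at rest than C57BL/6J, exceed 40 °C at this setting and need only 33.5 °C. Agree a pilot with the veterinarian.

1. Start two or three animals near 33.5 °C, reading every five minutes.
2. Increase by 0.5–1 °C after each plateau below target, until all hold 39–40 °C.
3. Remove and cool any that reach 40.5 °C or show distress.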